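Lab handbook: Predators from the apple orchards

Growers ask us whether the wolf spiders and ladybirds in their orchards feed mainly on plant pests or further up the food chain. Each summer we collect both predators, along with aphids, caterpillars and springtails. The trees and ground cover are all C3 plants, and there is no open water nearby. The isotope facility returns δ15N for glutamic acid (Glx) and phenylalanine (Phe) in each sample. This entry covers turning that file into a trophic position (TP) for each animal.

1. Separate the spiders from the insects before calculating anything. This matters most, because an ordinary consumer raises the Glx−Phe difference by about 7.6‰ over its food, whereas spiders seem to raise it by about 1.9‰. A shared formula costs spiders about 0.75 of a level and could reverse their ranking against ladybirds.

2. Calculate D = δ15N_Glx − δ15N_Phe for every sample. Take the producer difference as −8.4‰, since these food chains start with C3 plants. If a future site receives aquatic prey, estimate the algal protein fraction f independently and use 3.4f − 8.4(1 − f).

3. For insects and springtails, use TP = 1 + (D + 8.4) / 7.64. Ladybirds belong here, because the spider value does not transfer to other predators. Do not adjust the baseline to put prey at 2, as that would erase real omnivory and microbial steps.

4. For spiders, use TP = 2 + (D + 8.4 − 1.89) / 7.64. This removes the spider's own enrichment and credits it with one whole step. The divisor stays at 7.64 because the lower links behave normally.

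5. Subtract D of the lowest-level prey from D of the spiders, treating the foliage and litter food chains separately. The spider constant has little evidence behind it, so it deserves a local check. Intermediate consumers make this gap a noisy upper bound, but a value far below 7.6‰ counts against the usual constant.

6. Carry measurement error through the calculation, with standard deviations of 1.39‰ for the spider step, 0.6‰ for ordinary steps and 1.6‰ for the plant baseline. Growers need to know whether an apparent difference is meaningful.

7. Confirm that spiders lie roughly one level above their prey, weighted by diet. Note in the report that wolf spiders eat one another, and that the formula undercounts such chains because it allows only one spider step.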